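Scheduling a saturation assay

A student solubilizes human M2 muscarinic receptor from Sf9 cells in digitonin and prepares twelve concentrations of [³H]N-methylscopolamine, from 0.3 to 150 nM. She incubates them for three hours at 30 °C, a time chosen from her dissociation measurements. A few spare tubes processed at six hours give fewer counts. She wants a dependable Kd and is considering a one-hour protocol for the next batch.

She should lengthen the incubation to about 15 hours. In this system, binding passes through a maximum at around 20 minutes and approaches equilibrium from above, remaining level from 9 to 21 hours. Her three-hour values are already too high, and stopping at one hour would further exaggerate affinity, capacity, or both.

Two points on a falling curve cannot show that a receptor is dying. What matters is where the fall ends. Persistent loss suggests inactivation, while a lasting plateau above zero favors a slow shift of sites toward weaker binding. Such a shift can coexist with single-exponential dissociation, so the rule of five half-lives is unreliable here.

She can verify the schedule at 2, 10, and 80 nM by sampling repeatedly in the first hour and again at 3, 6, 9, 15, and 21 hours. All three curves should be flat around her chosen time and agree with an independent saturation experiment, giving a Kd near 10 nM. Because an unstable fraction of receptors could also leave a plateau, she can test whether a late saturating dose of radioligand recovers the missing binding.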